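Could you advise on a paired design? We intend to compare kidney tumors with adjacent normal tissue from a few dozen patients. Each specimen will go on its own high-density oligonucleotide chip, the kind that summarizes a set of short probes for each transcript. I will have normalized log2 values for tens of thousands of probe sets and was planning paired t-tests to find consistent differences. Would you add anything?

I would add a check for intensity-dependent skew. Affymetrix-type data can retain it after standard normalization, causing both missed and spurious hits. Pairing cancels patient baselines, but a patient's two chips can still bend differently.

Leave out the controls and take each probe set's mean over the middle half of its values as the reference, r. For each chip's values, x, graph M = x − r against A = (x + r)/2. Graph tumor means against normal means in the same difference-versus-average form.

To remove curvature, pick roughly 5,000 probe sets with the steadiest ranks across all chips. Fit M against A on those by lowess, chip by chip, at span 0.25, and subtract the interpolated curve from every value. This preserves fold changes even with unequal numbers of rising and falling genes.

Compare variance, known markers and hits both ways. If the bend is technical, as is likely, the hits you lose are no loss. Check important ones by externally standardized qPCR, and require external standards before adopting the correction if your chips are another make or most genes may change. Otherwise, correct any bend and then run your paired tests.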